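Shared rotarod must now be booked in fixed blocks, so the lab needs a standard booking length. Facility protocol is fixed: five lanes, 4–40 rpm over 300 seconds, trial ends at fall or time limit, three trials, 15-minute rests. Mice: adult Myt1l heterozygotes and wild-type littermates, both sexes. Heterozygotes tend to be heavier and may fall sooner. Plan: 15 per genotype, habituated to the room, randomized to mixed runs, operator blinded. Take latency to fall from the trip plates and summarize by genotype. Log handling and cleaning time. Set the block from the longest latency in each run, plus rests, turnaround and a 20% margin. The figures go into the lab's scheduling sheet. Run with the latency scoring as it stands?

The main question about trip-plate scoring is whether it records the event that matters. A mouse can cling to the rod and rotate passively without triggering the plate, which inflates latency as a measure of coordination. Here, however, the figures feed a scheduling sheet, and the facility ends trials at a fall or the time limit. A clinging mouse still occupies the apparatus, so that time belongs in the estimate. Stopping the clock at passive rotation would understate it.

Body weight could likewise confound a claim about genotype and motor ability, but an early fall takes the same time whatever its cause. Mixed, randomized runs of both sexes represent the intended workload, and using the longest latency in each run correctly captures the wait for the last mouse. The genotype summaries do not determine the block.

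The plates could occasionally miss a fall or trigger early, and mice may stay on longer with practice. The protocol tightly bounds all of these effects. Three trials can take at most 15 minutes, while the two rests take a fixed 30. If the longest latencies were 200 seconds, for example, a run would take 40 minutes before turnaround, and the 20% margin would raise that to 48, beyond the 45-minute maximum. The margin covers that maximum whenever the longest latencies average at least 150 seconds.

Loading five lanes, retrieving animals and cleaning add time that the plates cannot capture, but the plan logs handling and cleaning separately and includes turnaround. None of these concerns undermines the booking estimate, because latency to fall measures the occupancy that the lab needs to schedule. Run with the scoring as it stands.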